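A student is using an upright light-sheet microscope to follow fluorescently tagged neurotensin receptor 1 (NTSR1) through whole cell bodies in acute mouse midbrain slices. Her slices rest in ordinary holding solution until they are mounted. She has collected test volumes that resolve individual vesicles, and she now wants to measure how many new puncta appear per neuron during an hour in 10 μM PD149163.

The first image of an acute slice can already contain internalized receptors, probably because cutting releases the tissue's own peptide.

**1. Why might her plan understate the response?**

Early uptake raises the starting count and leaves fewer surface receptors for the agonist to recruit. It happens before mounting, so better optics cannot correct it.

**2. What should she change?**

She should protect the slices with the reversible antagonist SR48692 at 1 μM, adding it during recovery (30 minutes, 33 °C) and keeping it present throughout room-temperature holding. Only at imaging does each slice enter drug-free, carbogenated ACSF at 31–34 °C. She then records a baseline, adds agonist, and images every 15 minutes, comparing each slice with its own starting count.

**3. Will leftover antagonist spoil the experiment?**

Carryover does not prevent a clear response to 10 μM PD149163, although it could distort onset kinetics or low-dose responses. The benefit of pretreatment has only been judged qualitatively, so she should pilot it beside ordinary recovery, with agonist-free controls that should stay roughly flat.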